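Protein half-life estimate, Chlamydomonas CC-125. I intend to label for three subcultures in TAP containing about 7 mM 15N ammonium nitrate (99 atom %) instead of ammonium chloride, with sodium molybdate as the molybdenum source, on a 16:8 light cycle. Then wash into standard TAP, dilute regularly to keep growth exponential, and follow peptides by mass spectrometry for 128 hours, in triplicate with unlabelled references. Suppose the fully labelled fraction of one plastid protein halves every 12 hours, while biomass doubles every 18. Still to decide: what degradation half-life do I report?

The salt swap deserves the first look, since stressed cells could carry altered turnover into the chase. About 7 mM ammonium nitrate supplies essentially the same ammonium as standard TAP. CC-125 carries nit1 and nit2 mutations and cannot assimilate nitrate, so the nitrate is effectively a counterion, and the label only needs to be on the ammonium. Other salts still supply chloride, sodium molybdate removes a small source of 14N while adding trivial sodium, and Tris is not a meaningful nitrogen source. Heavy nitrogen itself has small kinetic effects. Any stress would have to persist for many hours in ordinary TAP to matter, which is unlikely, and your unlabelled references would reveal a growth penalty.

The wash leaves some 15N inside cells, and degradation releases more. That could make new protein look old, but you are following the fully labelled population. Even with a precursor pool that is half heavy, a new peptide with twelve nitrogens has only about a 1 in 4,000 chance of being entirely heavy. Recycling therefore mostly produces intermediate masses, which belong in the total as new protein. The slight shortfall from 99 atom % labelling is a constant factor that leaves the slope alone.

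The light cycle makes growth and plastid protein synthesis rhythmic, so a fit over part of a day could mislead. Your chase covers several cycles, and comparing matching times of day handles this, provided the protein's share of biomass is steady from day to day. Most of the information will come from the first three days, after which under 2% remains fully labelled.

The labelled fraction falls through both degradation and growth dilution, so subtract the rates: 1/t = 1/12 − 1/18 = 1/36 per hour. Report a degradation half-life of about 36 hours, or a rate constant of 0.019 per hour, as a growth-corrected average over the 16:8 cycle in TAP.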